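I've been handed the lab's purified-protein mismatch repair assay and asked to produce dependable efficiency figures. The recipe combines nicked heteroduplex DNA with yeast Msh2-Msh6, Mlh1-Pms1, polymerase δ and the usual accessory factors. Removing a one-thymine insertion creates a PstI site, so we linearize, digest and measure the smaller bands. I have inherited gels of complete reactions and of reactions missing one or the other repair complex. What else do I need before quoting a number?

Above all, I need a tube with everything except the polymerase. Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, nucleotides and metals all stay, because I want nicking to continue while synthesis is impossible.

My reason is that PstI can nick the shorter strand while the extra T is still there. An Mlh1-Pms1 nick across from it, within roughly five bases, usually yields the very bands I'm calling repair. Both inherited controls shut down Mlh1-Pms1 nicking, so neither could reveal this.

I'll score fragments as a percentage of fragments plus full-length linear DNA, take complete minus no-polymerase, and show both original numbers. That's an estimate, since some background molecules might really get repaired when polymerase is present. With magnesium alone the background may be small, but I'll measure it, and check once that it vanishes with endonuclease-dead Mlh1-Pms1.

I also mustn't subtract the old minus-Msh2-Msh6 lane. Without that complex, polymerase δ can rebuild more sites through strand displacement. Msh2-Msh6(F337A) keeps displacement down despite defective mispair binding, so I'll use it to see whether my signal needs mispair recognition.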